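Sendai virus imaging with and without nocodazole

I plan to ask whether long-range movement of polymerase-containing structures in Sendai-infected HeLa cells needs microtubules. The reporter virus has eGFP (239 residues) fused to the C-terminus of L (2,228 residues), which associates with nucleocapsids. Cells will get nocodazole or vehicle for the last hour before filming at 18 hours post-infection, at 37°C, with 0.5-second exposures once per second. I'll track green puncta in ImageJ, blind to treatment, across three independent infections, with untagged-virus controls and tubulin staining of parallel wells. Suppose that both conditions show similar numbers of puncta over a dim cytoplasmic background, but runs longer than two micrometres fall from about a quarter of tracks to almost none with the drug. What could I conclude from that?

If this conclusion turned out wrong despite clean controls, I would look first at whether green really means L. Untagged virus checks autofluorescence and tubulin staining checks the drug, but neither would reveal proteases clipping eGFP off the fusion.

What would clipped eGFP look like, though? It is a soluble protein of about 27 kDa that spreads through the cytoplasm and nucleus, moving several micrometres during a half-second exposure. It would add haze. To mislead me, it would have to collect into most of the moving puncta, and it has no particular means of doing so. Uptake into autolysosomes is conceivable, but their acidity largely quenches eGFP. Discrete puncta over a dim background fit nucleocapsid-bound L much better, and even appreciable cleavage would mainly cost contrast. An anti-GFP blot could measure it, but the interpretation doesn't hinge on that.

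I also wonder whether tracking could manufacture the difference. A particle travelling at roughly one micrometre per second smears by half a micrometre per exposure, so I might lose some fast runs. That would mostly undercount movement in the vehicle cells, shrinking the effect. To erase runs under nocodazole, the drug would have to make puncta untrackable, perhaps through cell rounding. Similar puncta counts argue against that, and against wholesale loss of the structures, and one hour of treatment leaves little time for the infection itself to change much.

I would therefore conclude that long-range movement of these L-containing structures depends on intact microtubules in HeLa cells at 18 hours post-infection. A fall from about a quarter of tracks to almost none is well beyond what these artefacts are likely to produce. It fits transport of polymerase-bearing nucleocapsids along microtubules, while leaving open which motor is involved, whether they ride on vesicles, and whether the movement is needed for virus production.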